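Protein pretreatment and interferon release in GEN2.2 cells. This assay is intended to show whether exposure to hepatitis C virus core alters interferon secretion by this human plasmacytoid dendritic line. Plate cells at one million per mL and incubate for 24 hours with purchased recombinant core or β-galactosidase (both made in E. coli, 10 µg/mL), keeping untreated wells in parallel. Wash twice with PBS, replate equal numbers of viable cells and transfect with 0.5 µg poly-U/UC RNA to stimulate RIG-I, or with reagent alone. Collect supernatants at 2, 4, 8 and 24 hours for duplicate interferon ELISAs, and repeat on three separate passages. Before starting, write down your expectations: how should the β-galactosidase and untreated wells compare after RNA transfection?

Your β-galactosidase wells differ from the untreated wells by the protein, its storage buffer and anything that came with it from E. coli. The enzyme itself, at roughly 20 nM tetramer, has no expected action on RIG-I signalling, so its companions deserve more thought.

Endotoxin is the obvious one, since a day of exposure can make monocytes tolerant to later stimulation. At a typical specification of under 1 EU per µg, either protein could bring up to 10 EU/mL, or roughly 1 ng/mL. That would matter for monocytes, but plasmacytoid cells sense mainly through TLR7 and TLR9, have little TLR4 and respond poorly to LPS. Substantial suppression by that route is therefore unlikely here. Do read both certificates, because a shared bacterial host doesn't guarantee equal contamination.

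The storage buffer could bring glycerol, urea or preservative. From a stock of around 1 mg/mL, though, it would be diluted a hundredfold and then washed away before transfection. It would have to leave lasting damage in cells that still count as viable, which is unlikely unless the stock is unusually dilute or harshly formulated. The PBS washes, replating and transfection reagent are common to both groups, and the washes leave little free protein to interfere with the RNA complexes.

I would write down that the β-galactosidase and untreated wells should secrete about the same amount of interferon with the same time course. Expect little at 2 hours, a rise over roughly 4 to 8 hours and substantial accumulation by 24 hours, with reagent-only wells near baseline. A reduction confined to the core wells would then support an effect of core, with β-galactosidase as your main comparator.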